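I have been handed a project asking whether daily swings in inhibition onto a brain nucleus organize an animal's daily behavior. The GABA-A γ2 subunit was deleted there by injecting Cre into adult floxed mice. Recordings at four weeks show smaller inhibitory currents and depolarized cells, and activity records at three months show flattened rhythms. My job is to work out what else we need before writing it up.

First I need to know whether those neurons still exist. Sustained disinhibition can kill them after a convincing early recording, and a lesion could flatten rhythms too. I'll stain for cleaved caspase-3 and count neurons independently of the reporter at four, eight and twelve weeks, alongside Cre-injected wild types. Evidence for such death is narrow, so our own tissue must decide. To test rhythmicity itself, I'll pair the floxed allele with a Cre-activated constitutive γ2 copy, inject adults, and confirm steady, near-normal protein, persistent inhibition without a day–night difference, and endpoint survival.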